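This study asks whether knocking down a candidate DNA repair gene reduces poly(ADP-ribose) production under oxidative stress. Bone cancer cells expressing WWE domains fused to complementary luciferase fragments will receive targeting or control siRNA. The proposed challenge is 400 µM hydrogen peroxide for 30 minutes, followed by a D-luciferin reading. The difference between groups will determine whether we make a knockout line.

We will replace the proposed challenge before comparing groups, because peroxide above roughly 50 µM depresses this sensor's output and could conceal a knockdown effect. That boundary rests on limited evidence, so both groups will first receive about 3–200 µM in twofold increments. The primary comparison will use a concentration at which both curves are ascending, provisionally 25 µM. Our endpoint will be mean challenged luminescence over mean vehicle luminescence, also computed for identically handled cells carrying the nonbinding WWE variant R163A. Decreases shared by that control will be classified as interference.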